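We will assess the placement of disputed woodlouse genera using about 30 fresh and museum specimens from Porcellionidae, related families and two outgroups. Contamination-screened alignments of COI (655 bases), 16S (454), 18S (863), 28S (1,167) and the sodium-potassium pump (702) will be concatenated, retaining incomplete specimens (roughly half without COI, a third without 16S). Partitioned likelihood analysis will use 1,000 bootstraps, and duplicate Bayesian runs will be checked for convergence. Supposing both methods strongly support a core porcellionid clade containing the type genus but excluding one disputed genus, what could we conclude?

I'll start with what the DNA has been through. In a fresh woodlouse it is preserved largely intact, while in a museum jar it gradually fragments and accumulates damaged bases. That mostly causes failed amplification, leaving gaps. Occasional miscalled bases would tend to lengthen individual branches, and they are unlikely to supply the shared changes needed to move a genus with strong support. Contamination could do that, but it has been screened for.

Over evolutionary time, the mitochondrial sites have also changed repeatedly, so could saturated, patchily sampled COI and 16S distort the tree? They would have to outweigh 2,732 nuclear positions, about 70% of the alignment. Partitioning lets fast genes have their own rates, and missing bases are treated as unknown, so they don't count as similarities. I would mainly expect weaker support. Both methods could share a bias, but nothing here suggests an unusually long branch or poor nuclear coverage for the disputed genus. A nuclear-only tree would be an easy confirmation.

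I would conclude that the disputed genus, as represented by the sampled species, lies outside the core Porcellionidae anchored by Porcellio. If it groups with another family, or supported nodes place other families between it and the core, Porcellionidae as currently defined is not monophyletic and removing the genus is justified. If it is simply sister to the core, retaining it is a matter of where the family boundary is drawn. Assigning it elsewhere requires support for that placement, ideally with its type species and morphology.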